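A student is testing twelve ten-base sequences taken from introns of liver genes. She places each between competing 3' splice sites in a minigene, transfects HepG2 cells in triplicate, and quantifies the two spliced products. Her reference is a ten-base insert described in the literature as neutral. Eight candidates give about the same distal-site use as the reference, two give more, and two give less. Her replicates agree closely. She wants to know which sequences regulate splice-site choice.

**1. What would be wrong with quickly reporting eight inactive sequences, two suppressors and two enhancers?**

That report could miss eight suppressors and invent two enhancers. A published insert may have been screened only for exonic enhancers and silencers. Intronic motifs are five to seven bases long and number in the hundreds, so ten bases can easily hold one. Between competing sites, they usually suppress the intron-proximal site. An active reference shifts every estimate by its own effect, however closely replicates agree.

**2. How should she establish a baseline?**

She should first screen all controls and their cloning junctions against exonic enhancers, exonic silencers and conserved intronic elements, checking every member of each family. Without a catalog, she can use mammalian alignments to count five- to seven-base words in the 400 intronic bases on each side of internal exons. She then flags words conserved more often than others of equal length, by chi-squared test at Bonferroni-corrected p below 0.001.

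Next comes the essential step of transfecting six to nine unrelated ten-base controls in triplicate, because screening misses some active sequences. She calculates distal / (distal + proximal) and compares the controls with one another. Any that both matches a motif and shifts as predicted is reclassified and reported, while unexplained outliers stay visible.

Finally, she compares each candidate with the average of the remaining controls by t test at p below 0.01, and weighs its effect against the spread among control sequences. Repeating the test against the most suppressive remaining control shows which calls are robust.

**3. What can she say in the meantime?**

The eight are indistinguishable from the reference, and their activity is unresolved. If the reference proves suppressive, they may be too. Evidence on how often controls are active is thin, and effects vary with position, flanks and cell type, so she must measure the bias in her own reporter. Even confirmed hits need separate testing in their native genes.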